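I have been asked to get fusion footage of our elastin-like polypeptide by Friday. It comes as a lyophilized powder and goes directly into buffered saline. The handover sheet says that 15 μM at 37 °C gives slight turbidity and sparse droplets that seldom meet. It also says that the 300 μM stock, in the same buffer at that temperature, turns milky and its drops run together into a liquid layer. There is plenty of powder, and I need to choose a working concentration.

My instinct is to use more protein. Is there any reason not to? With aggregation-prone low-complexity domains taken straight from powder into buffer, a high concentration can leave tiny droplets that never merge. Such samples may look deceptively clear, and dilution is then the way to get larger droplets.

Our material is also repetitive and also starts as powder, but the description of the stock settles the matter. At twenty times the concentration tried so far, under the same conditions, its drops coalesce all the way into a layer. Growth is plainly not stalling at the high end. I can take the weak turbidity at 15 μM to mean that there is little dense phase.

So I will raise the concentration as usual, since droplet volume fraction should increase in proportion to the excess over saturation. I will make 100 μM from cold stock, load a passivated chamber, warm it to 37 °C and record as the droplets settle. If encounters are still too rare, I will go up to 200 μM.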